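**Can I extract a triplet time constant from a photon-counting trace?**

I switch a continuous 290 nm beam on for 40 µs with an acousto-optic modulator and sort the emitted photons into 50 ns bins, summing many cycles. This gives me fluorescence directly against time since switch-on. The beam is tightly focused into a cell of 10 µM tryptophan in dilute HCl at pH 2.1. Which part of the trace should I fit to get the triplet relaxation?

**Best answer**

First remake the solution with 40 mM HEPES, readjusted to pH 2.1, and record again. No fitting window will rescue the present trace. Without buffer, acidic tryptophan's emission increases from around 0.5 to 10 µs, probably as light shifts its protonation, covering the triplet's 1–3 µs decline. The overlap originates in the sample, so time-resolved detection suffers too.

HEPES works at this unusual pH, apparently by making proton exchange much faster. Try intermediate concentrations at full power to verify that the traces converge, then fit the buffered microsecond decline, allowing for slower dark states.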